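Dear student,

Just one dalton separates two compounds found in the droppings of beetles fed a plant defence chemical. The lighter can turn into the heavier during purification, with no enzyme involved, so the bottled substance misrepresents what the insect excreted. Any sample can outlive its description if its chemistry continues. That brings me to your project.

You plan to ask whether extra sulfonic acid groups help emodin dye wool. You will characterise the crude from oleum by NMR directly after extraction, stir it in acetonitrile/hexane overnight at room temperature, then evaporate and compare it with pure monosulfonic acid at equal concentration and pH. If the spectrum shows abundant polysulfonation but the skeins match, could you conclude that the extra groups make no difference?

Your material is identified at one time and used at another, and an unstabilised mixture spends that gap becoming its own products. Your polysulfonic acids, like the lighter metabolite, would vanish in handling. You would dismiss the extra groups after comparing essentially the same dye with itself.

About three hours of that stirring takes both di- and trisulfonated emodin all the way to one monosulfonic acid, presumably by acid hydrolysis. For the polysulfonated sample, therefore, omit the stir and check its composition just before and after dyeing, since survival in the bath is unknown. For your comparison dye, use the stir on purpose: give a separate, unneutralised portion three hours, confirm convergence by NMR, and then purify it.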